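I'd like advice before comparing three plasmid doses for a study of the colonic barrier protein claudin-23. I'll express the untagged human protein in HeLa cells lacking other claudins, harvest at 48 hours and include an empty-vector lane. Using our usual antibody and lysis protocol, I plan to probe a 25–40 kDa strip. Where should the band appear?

Antibody background would be most people's concern, but your empty-vector lane will expose it. The narrow strip makes me pause longer, since a window drawn around one kind of positive can exclude another kind entirely.

With claudin-23, that happens when the position in transfected cells is carried over to native epithelium. The endogenous protein in T84 cells runs near 130 kDa, probably as an SDS-stable oligomer, so a monomer strip makes it seem absent. The mistake needs a difference between the system that sets the window and the system being measured. You have no such difference, because all your samples are transfected HeLa cells without other claudins, exactly where the monomer position applies.

Expect a single band at about 32 kDa, absent from the empty-vector lane. Load equal amounts of protein, cut your 25–40 kDa strip as planned, and compare the three doses by quantifying that band in an unsaturated exposure.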